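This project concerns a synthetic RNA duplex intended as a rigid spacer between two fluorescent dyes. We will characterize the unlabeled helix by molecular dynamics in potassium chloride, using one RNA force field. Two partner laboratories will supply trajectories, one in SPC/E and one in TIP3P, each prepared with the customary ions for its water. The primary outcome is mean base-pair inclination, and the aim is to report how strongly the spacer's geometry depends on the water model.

A direct subtraction of the laboratories' results would assign to water an effect that may belong mostly to potassium. The ions paired with SPC/E accumulate more at phosphates and in the major groove, so matching molarity will not match binding.

We will therefore add both crossed water–ion combinations as diagnostic controls. All four conditions will share box dimensions and ion counts and will be replicated. Two terminal pairs per end will be excluded.

With S for SPC/E, T for TIP3P and water listed first, the ion term will be [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2, where I is mean inclination. Only the remainder of I(S,S) − I(T,T) will be reported as water dependence. An interaction will be declared if the two ion swaps differ beyond replicate noise.

Cations will be counted by distance to the closest RNA atom, with shell boundaries at the observed minima, near 3.5 and 6.3 Å. We will credit ion binding only if counts and inclination both track the ion set, since prior evidence is limited. This design cannot rank the setups for realism.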